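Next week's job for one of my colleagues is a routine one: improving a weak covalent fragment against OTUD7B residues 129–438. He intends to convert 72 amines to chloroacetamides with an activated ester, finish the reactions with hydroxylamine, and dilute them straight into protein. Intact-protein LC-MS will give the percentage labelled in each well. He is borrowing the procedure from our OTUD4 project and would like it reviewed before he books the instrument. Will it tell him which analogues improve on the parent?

He should drop the hydroxylamine. This OTUD7B construct loses its intact-protein MS signal with chloroacetamide libraries quenched at a nominal 100 µM hydroxylamine, although OTUD4 keeps its signal. That knowledge comes from running screens, without a controlled comparison behind it, but it is reason enough to change the borrowed procedure. Without a protein peak he cannot calculate labelling, whereas an unquenched screen works and can find real inhibitors.

I would revise the procedure as follows.

1. In each well, combine 20 µL of 10 mM amine in DMSO with 20 µL of DMSO containing 2 equivalents of N-(chloroacetoxy)succinimide and 3 equivalents of diisopropylethylamine.
2. Set aside DMSO-only wells to show the untreated protein, and reagent-only wells to show what the coupling mixture does without an amine building block.
3. Check conversion by LC-MS after 1 hour, and add no quench.
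4. Incubate 50 µM library with 0.5 µM OTUD7B in 25 mM HEPES pH 7.5 and 50 mM NaCl for 24 hours at 4 °C. Run the parent fragment alongside.
5. Record the intact-protein spectra, noting both the extent of labelling and the number of additions.

The analysis also needs to change. Activated ester left in the wells can acylate protein amines and may make a compound look better than it is. He should therefore reject anything that labels more than once, and judge the rest against the parent on OTUD7B itself. Percentages from the quenched OTUD4 project are not a fair benchmark for these wells.

My recommendation is to book the instrument, run all 72 reactions unquenched, and remake the singly labelling analogues that beat the parent for confirmation as purified compounds.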